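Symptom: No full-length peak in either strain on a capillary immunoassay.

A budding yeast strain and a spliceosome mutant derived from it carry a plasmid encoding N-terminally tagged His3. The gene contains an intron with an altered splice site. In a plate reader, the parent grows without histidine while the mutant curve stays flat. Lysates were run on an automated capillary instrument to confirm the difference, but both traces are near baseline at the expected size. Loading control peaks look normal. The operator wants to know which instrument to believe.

Likely cause: Both instruments may be right. A trace of His3 can sustain growth while remaining undetectable by antibody. An intron weak enough to stop the mutant growing may barely splice in the parent, leaving no measurable peak to lose.

Remedy: The main fix is to use a better-spliced reporter for the immunoassay.

1. Build a graded set running from the efficient, unaltered intron to the current one. Avoid introducing competing splice sites. Strengths do not transfer reliably between introns or species, so measure your own.
2. Test every construct in both strains by growth, RT–PCR and immunoassay. Prepare extracts from cultures supplied with histidine. Counterselection on 5-fluoroorotic acid can expose mild defects, but requires a URA3 version of the reporter.
3. Keep a weak construct for growth curves, where it places the strains on opposite sides of the threshold.
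4. For RNA and protein, select an intermediate construct whose product is well above baseline in the parent and clearly lower in the mutant. Accept it even if both strains grow without histidine.
5. Include the efficient construct in each run to prove that detection works. Look also for tagged, truncated protein from unspliced RNA, which demonstrates expression if it is stable and large enough to resolve.
6. Measure spliced RNA by quantitative RT–PCR, particularly if you cannot replace the weak reporter. Use an exon-junction primer, checking its specificity on plasmids with and without the intron. Normalize to another transcript from the same plasmid. When amplification is nearly perfect, relative abundance is 2^(Ct of reference − Ct of spliced product).
7. Report the whole set so that readers can relate curves to peaks.

If the controls work and both strains still lack the peak, move to a stronger reporter before concluding anything about equality. If the parent gives a clear peak with a construct that also separates growth, that construct can serve both purposes.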